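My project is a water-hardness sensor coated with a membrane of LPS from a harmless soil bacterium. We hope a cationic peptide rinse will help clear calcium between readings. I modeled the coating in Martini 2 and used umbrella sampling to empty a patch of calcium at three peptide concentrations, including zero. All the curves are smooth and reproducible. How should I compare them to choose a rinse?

Screen every window for freezing before choosing. Calcium loss can immobilize Martini 2 LPS headgroups, and peptide may advance the onset, making a useful rinse look reproducibly counterproductive. Over matched time spans, produce separate averaged density maps for calcium, core and headgroup water, and calculate the root mean square fluctuation of lipid A phosphates. Flag windows showing crisp spots and smaller fluctuations than the unbiased coating without peptide. Compare concentrations only where none is flagged, or else call the result unresolved. Your LPS and peptide may behave differently, so cross-check with all-atom runs.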